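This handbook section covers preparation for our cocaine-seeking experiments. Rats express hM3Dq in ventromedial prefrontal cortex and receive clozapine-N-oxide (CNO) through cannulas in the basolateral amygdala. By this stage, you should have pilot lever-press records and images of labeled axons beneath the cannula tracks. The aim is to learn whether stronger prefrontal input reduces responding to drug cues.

1. Measure transmission first, because terminal hM3Dq may cut it by roughly a third here. Evidence is limited and inconsistent across labs.
2. Co-express channelrhodopsin and record light-evoked currents in amygdala slices lacking prefrontal cell bodies, since c-Fos cannot measure release.
3. Compare five baseline minutes with the final five in 10 μM CNO. Test 100 × (CNO − baseline)/baseline two-sided, because either direction is possible.
4. Repeat with channelrhodopsin alone to exclude nonspecific drug effects.
5. Proceed only if currents grow, or your intended activation could inhibit the pathway.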